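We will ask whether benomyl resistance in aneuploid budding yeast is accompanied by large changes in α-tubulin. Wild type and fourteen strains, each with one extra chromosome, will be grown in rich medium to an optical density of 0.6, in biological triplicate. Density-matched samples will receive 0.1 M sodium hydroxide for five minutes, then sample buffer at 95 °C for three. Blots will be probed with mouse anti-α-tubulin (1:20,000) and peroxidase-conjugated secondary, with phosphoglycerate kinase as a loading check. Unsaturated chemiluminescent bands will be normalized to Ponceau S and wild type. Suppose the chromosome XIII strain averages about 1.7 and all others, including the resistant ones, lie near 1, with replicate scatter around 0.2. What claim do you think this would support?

The failure that Ponceau and phosphoglycerate kinase could not reveal is one specific to tubulin, such as uneven extraction or an antibody response too flat to register a real increase. To mislead you, it would have to compress something like a doubling to nearly 1 in the resistant strains. Your panel contains a useful check on this. Both α-tubulin genes, TUB1 and TUB3, lie on chromosome XIII, so that disome should rise by up to twofold. Its reading of 1.7 shows that the whole procedure detects a change of the relevant size. Alkali followed by hot sample buffer also recovers both polymerized and free tubulin, making large selective losses unlikely.

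Smaller differences are another matter. Scatter of 0.2 in triplicate could conceal shifts of roughly 20–40%, so I would not rank the strains near 1, but your question concerns large changes.

You could claim that benomyl resistance in these strains is not accompanied by a large change in total α-tubulin during growth in rich medium, while chromosome XIII gain raises it roughly in line with gene dosage. That leaves open modest changes in abundance, as well as effects on β-tubulin or microtubule dynamics.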